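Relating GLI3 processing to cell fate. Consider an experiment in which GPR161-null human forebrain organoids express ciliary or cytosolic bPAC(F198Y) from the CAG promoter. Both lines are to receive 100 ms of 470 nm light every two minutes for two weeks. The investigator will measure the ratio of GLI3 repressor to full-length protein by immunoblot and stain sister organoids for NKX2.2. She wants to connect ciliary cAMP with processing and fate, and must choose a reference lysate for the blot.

The reference for each illuminated lysate should be the same line grown in darkness. Illuminated cytosolic organoids may seem a closer match, but this regimen reduces ventral progenitors in them as well as in the ciliary line. Their lysate comes from dorsalised tissue and cannot be assumed to represent untreated GLI3 processing.

Load dark and lit samples of each construct, and compare the GLI3 ratio within each pair. Analyse the NKX2.2-positive fraction in the same way. Also illuminate the parent without bPAC on the same schedule. If the cytosolic line has fewer positive cells in proportion, it is not inert.

Is this design sure to work? It can be relied on to give each construct its own baseline, and a ciliary rescue demonstrates sufficiency. It does not guarantee a difference between compartments. Dimmer light is at most something to try, because cAMP outside cilia may act even at low doses, and any new setting needs the parental comparison again. For the planned regimen, analyse the cytosolic lanes as a second treatment.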